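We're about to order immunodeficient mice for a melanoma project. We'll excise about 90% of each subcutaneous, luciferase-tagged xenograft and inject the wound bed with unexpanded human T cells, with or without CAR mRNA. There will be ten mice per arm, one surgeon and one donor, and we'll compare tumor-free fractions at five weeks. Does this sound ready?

Your only benchmark is a sizeable treatment of its own, with nothing to tell you what it does. Should it act in the direction you're hoping for, you'll underestimate your effect. People using decayed nitric oxide donor as a blank can be caught this way: the old solution can shut down receptor responses in brain tissue, probably through its breakdown products, obscuring inhibition by fresh compound.

Your blank is a dense dose of foreign T cells beside very little tumor. If those cells suffice for a cure, you could shelve a functioning CAR. With similarly resected subcutaneous glioblastoma, unexpanded CAR-free cells can clear something like 80–100% of tumors. That is unexplained and comes from a single model, so for melanoma it's only a suspicion.

Settle it with a pilot of saline, mock, irrelevant-CAR and targeted cells from your donor. Image after surgery and every two days through day 8, then follow to five weeks. If both control products behave like saline, keep your endpoint. If they cure most mice, consider five days of expansion and make early burden primary. Start from days 2–8, which suits two expanded doses in glioblastoma, and let your pilot fix the final window.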